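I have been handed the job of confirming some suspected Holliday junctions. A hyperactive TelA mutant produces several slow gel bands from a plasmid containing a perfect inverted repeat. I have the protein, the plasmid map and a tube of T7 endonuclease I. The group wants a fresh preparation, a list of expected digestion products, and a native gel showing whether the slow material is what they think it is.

My first instinct is to draw two opposing cuts and predict products with two arms apiece. That would probably miss my strongest bands. Junctions of this origin mostly come apart into single arms, as if all four strands had been cut, so the fragments average half the textbook length. Even 3 units for 10 minutes at 30 °C can do it.

I will react the plasmid while it is negatively supercoiled, which favours recombination, and linearize afterwards. From the map I need a and b, the distances from the repeat's centre to the two cut ends. Those lengths go at the top of my list. The arms are equimolar, so I expect the shorter to look fainter. Below them I will put a + b, 2a and 2b as secondary products. The sites can pair either way round, and the doubled lengths would mean that like arms were joined.

I should purify and digest each slow band separately, because leftover substrate would conceal a + b. The slowest may be multimers with several junctions. They may give more two-arm material, though I still expect single arms to lead.

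What else could give me a and b? Ordinary telomere resolution could, so I need a lane of purified junction without nuclease. Cutting of the site itself could too, so I will digest unreacted linear substrate. If both lanes lack arms, conversion of a slow band into arms is consistent with a junction.

Arms cannot tell me orientation. For that I would try less enzyme and several time points. Changing one position between the scissile phosphates is unlikely to help, and changing three can go either way. I would have to digest symmetric and asymmetric versions identically with our mutant.

All this rests on qualitative gels from one system. Symmetry is an unproven explanation and overdigestion remains possible, so I will not promise proportions or extend the prediction to other nucleases or ordinary asymmetric junctions.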